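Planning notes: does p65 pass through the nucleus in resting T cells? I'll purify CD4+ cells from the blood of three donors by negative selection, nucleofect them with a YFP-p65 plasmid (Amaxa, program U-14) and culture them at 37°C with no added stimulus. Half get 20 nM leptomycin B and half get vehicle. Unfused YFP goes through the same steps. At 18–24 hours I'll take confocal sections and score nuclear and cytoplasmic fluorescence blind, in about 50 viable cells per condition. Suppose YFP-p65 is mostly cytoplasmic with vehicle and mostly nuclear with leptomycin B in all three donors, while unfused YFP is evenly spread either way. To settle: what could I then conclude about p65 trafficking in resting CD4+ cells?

Leptomycin B blocks CRM1-dependent export, so a protein can only build up in the nucleus under this treatment if it is getting in. YFP-p65, at roughly 90 kDa, is too large to diffuse efficiently through nuclear pores, and the unchanged YFP distribution argues against an effect of the tag or a general redistribution of protein.

My first concern is whether the cells are still resting. Electroporation and cytosolic DNA can both trigger stress signalling, including NF-κB. To explain this result, though, that signalling would have to supply most of the import in most scored cells from all three donors. Substantial continuing activation should put p65 in the nucleus with vehicle too, and I would be seeing the opposite. An early pulse could contribute if the drug were already present, but the fusion takes hours to accumulate, so much of it will be made after the acute disturbance. I can't exclude weak lingering signalling, but it is an unlikely main cause. CD69 and CD25 staining would help document the resting state.

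I also wonder whether excess p65 could outstrip IκBα and enter the nucleus simply because it is uninhibited. That would again show up as nuclear fluorescence with vehicle. A mostly cytoplasmic baseline tells me that retention and export are coping with the load.

I could therefore conclude that p65, as reported by this fusion, shuttles through the nucleus of CD4+ cells without an added stimulus, and that its cytoplasmic appearance depends on CRM1-mediated export outpacing import. This endpoint would not give me a shuttling rate, particularly after long drug exposure, or show that the p65 is transcriptionally active. Staining endogenous p65 in untransfected cells after a few hours of leptomycin B would be a natural extension.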